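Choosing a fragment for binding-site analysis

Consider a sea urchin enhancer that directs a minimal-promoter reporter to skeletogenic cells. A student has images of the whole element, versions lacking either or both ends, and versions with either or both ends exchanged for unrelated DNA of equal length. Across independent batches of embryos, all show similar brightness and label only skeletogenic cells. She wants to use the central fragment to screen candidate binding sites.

She can proceed with the central fragment. The usual procedure is to mutate each candidate site without changing fragment length, inject each construct with a tracer, and compare it with the unmutated fragment in the same batches of embryos. Skeletogenic cells and other tissues are scored separately, so that both loss and spread of expression are detected. Informative mutations are then confirmed in the whole element.

A shortened enhancer can mislead when its activity is the only evidence that the ends are unimportant. Removing DNA and replacing it produce different spacing and junctions, and a core that is active alone may be silent between altered flanks. Suspicion is greatest when shortening also weakens or broadens expression.

Here, the student's collection already includes equal-length replacements, singly and together, and they agree with the deletions. The core also retains the strength and specificity of its parent. Further flank controls are therefore unnecessary before the screen. As with any reporter experiment, her conclusions will describe the constructs assayed, and claims about the endogenous gene would need their own test.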